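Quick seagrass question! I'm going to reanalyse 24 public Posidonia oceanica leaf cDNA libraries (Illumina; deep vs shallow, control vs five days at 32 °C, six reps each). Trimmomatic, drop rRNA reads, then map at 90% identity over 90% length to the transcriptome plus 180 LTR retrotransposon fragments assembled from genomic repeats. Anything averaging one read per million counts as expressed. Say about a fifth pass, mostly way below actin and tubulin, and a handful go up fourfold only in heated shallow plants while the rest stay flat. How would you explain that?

I'd read that as mostly silent or weakly transcribed retrotransposons, with a few elements induced by heat specifically in shallow plants. Most LTR elements are held down by methylation and small RNAs, but their LTRs are promoters, and some carry stress-responsive motifs. Shallow and deep plants have different thermal histories, so they could differ in heat signalling, chromatin state or the copies they carry.

With such repetitive sequences, I did wonder about genomic DNA carryover. To produce that rise, though, it would have to be concentrated in the heated shallow replicates, and it would lift the high-copy elements together. You have a handful rising while the rest stay flat, so contamination doesn't explain it. An even DNA background might add a few counts near your cutoff, but it would shrink the fold changes.

Test the depth-by-temperature interaction on the counts, with multiple-testing correction, and look for heat-shock motifs wherever your fragments include the LTR. Describe the result as selective transcriptional induction, since RNA alone doesn't demonstrate new insertions.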